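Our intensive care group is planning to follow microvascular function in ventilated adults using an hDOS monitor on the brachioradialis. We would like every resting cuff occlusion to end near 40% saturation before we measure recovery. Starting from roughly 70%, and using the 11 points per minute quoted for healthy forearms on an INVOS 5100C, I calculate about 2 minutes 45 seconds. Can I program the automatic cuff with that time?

Expect that timing to leave you well above 40%. In healthy young forearms, the time-domain hDOS shows about half the fall seen on the continuous-wave INVOS, or less, and recovery is slower too. The hDOS decline is similarly slow in intensive care patients, although the gap between the devices isn't established in that population.

Scattering assumptions might bias the INVOS, or skin and fat might dilute the hDOS muscle signal. The cause is unsettled, as is which reads more accurately.

Start from values matching your instrument, probe geometry and muscle. Healthy brachioradialis on hDOS, with 2.5 cm separation and about 4 mm of fat, initially loses around 4 points per minute. If that continues, your cuff would open near 60%.

Pilot a 3-minute occlusion at 50 mmHg above systolic in a few eligible patients, verifying loss of the finger pulse. Record the first-minute slope, minimum and recovery rate. Fixed timing is workable, though it isn't proven better than a target and may make recovery more variable. Drop the INVOS calculation and program the cuff from your own pilot.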